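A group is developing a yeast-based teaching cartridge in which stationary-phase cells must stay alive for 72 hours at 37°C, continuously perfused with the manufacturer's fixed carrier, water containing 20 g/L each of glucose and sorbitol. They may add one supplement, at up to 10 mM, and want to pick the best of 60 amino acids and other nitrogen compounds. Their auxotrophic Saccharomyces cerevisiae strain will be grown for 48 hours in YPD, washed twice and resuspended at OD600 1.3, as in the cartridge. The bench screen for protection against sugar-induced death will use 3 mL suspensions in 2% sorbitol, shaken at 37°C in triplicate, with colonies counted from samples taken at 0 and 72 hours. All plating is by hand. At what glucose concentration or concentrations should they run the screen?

Your carrier is fixed at 20 g/L glucose, so that is the natural choice. A lower concentration might reveal weak protectors, but they would be of no use in the cartridge. A series is also expensive, since 60 compounds in triplicate at two times already means 360 samples to dilute and plate by hand. Temperature, sorbitol and cell density all match.

What I can't yet tell is whether a tube that starts at 20 g/L stays there, as the perfused cartridge does. Taking a typical value of 0.5 g dry cells per litre at your density, exhausting the glucose in 72 hours requires about 0.55 g per gram of cells per hour. Actively fermenting yeast can typically manage several times that. Your auxotroph should barely grow in such an incomplete medium, but nongrowing cells still ferment. Their uptake declines with starvation and death, so depletion is far from certain, but I can't dismiss it.

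Would it affect all the compounds alike? Not necessarily, because nitrogen sources can sustain fermentation to different degrees. A supplement that helped cells use up the sugar could shorten their exposure and look protective, then fail under perfusion. Accumulating ethanol and acid could also penalize a good one. Starting at, say, 100 g/L would provide a reserve, but it would add osmotic stress that your cartridge never imposes. Measuring what remains is much cheaper and needs no plates.

Run the screen at 20 g/L only, and assay glucose in the 72-hour supernatants, comparing supplemented tubes with unsupplemented controls. If it has fallen by more than about a quarter in your leading candidates, rerank the leaders with frequent replacement of the supplemented carrier before choosing. I am confident about the concentration, and unsure only whether the tubes will hold it.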